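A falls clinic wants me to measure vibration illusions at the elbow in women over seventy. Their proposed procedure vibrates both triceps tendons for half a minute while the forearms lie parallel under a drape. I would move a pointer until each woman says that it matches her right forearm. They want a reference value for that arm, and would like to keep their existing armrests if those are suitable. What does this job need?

I can't assume that the pointer gives me the right arm by itself. In young men with hidden, still, parallel forearms, prolonged vibration of the left biceps lessens the vibrated right arm's extension illusion by about 2–3°, a fifth or so, even with pointer answers. Turning the left forearm outward to perpendicular, at the same elevation, largely abolishes that influence.

The effect isn't established for triceps or for older women, so the choice of armrests calls for a check in this setup. I'll keep the parallel rests and vibrate the right triceps on every trial, with the left vibrator sometimes on and sometimes off. Every woman will get both conditions in random order, with rest between trials. I'll score the change from her unvibrated judgement to her judgement at 30 seconds, then take her difference between conditions. I need enough participants to separate an average shift of about 2° from none.

I'll run that comparison first, and if the left vibrator shifts the scores, I'll have the left rest turned out and repeat the comparison before collecting reference values.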